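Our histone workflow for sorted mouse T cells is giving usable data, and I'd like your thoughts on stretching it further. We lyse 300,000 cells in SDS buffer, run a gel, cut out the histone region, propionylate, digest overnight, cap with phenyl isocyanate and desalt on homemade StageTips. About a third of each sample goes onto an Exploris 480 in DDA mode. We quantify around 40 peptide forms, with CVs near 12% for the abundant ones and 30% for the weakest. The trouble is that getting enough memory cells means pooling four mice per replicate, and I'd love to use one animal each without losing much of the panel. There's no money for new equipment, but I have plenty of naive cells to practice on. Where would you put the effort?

I'd start by injecting nearly everything. One mouse gives about 75,000 cells, and you currently inject the equivalent of 100,000, so loading 90% gets you to roughly two thirds of today's signal if recovery holds.

1. Resuspend in about 5 µL in a low-binding vial and test how little your autosampler can leave behind. You lose the chance to reinject, so run a standard first.
2. Move the weak forms to scheduled PRM, starting at 30,000 to 60,000 resolution with 55 to 120 ms injection times. Include every form of each targeted peptide so the ratios remain valid. DIA is better if scheduling gets crowded.
3. Reduce losses by sorting into low-binding tubes, minimizing washes, and using narrow lanes, tight bands and small StageTip plugs.
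4. Search existing runs with N-terminal phenyl isocyanate as a variable modification, since the usual 1% stock can under-label gel-extracted peptides and split their signal. If much is unlabeled, check the pH is near 8.5 and try 3 µL of fresh 5% (v/v) reagent in acetonitrile per 10 µL of buffered peptides for 90 minutes at 37 °C.

Test 300,000, 75,000 and 40,000 naive cells in triplicate from one pool, aliquoted before lysis so that handling losses count. Keep the forms whose ratios hold and whose CVs stay near your current values, then confirm with one memory sample.

I'd only try replacing the gel with SP3 cleanup if recovery collapses at low input. If just a few weak marks drop out, use single mice for the main panel and pools of two for those.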